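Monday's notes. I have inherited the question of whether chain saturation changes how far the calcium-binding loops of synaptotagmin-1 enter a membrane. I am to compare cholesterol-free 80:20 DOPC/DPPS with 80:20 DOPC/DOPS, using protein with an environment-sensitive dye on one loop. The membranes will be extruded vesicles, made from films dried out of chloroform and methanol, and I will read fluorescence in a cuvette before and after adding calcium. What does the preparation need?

DPPS makes me think of the trouble with painted planar bilayers. It does not dissolve in decane, something known from working with it rather than from solubility measurements. For those membranes I would dry an aqueous suspension over the aperture and reseal with decane, since swapping in DOPS changes how synaptotagmin-1 behaves.

But my membranes are vesicles in a cuvette. No decane touches them at any stage, so it can neither leave DPPS undissolved nor favor DOPC over it. Ordinary vesicle preparation gives me the comparison I have been asked for.

I will mix each pair of lipids at 80:20 in chloroform and methanol, dry the films, and remove the remaining solvent under vacuum. As usual, I will hydrate and extrude above the transition temperature of the highest-melting lipid, then bring the samples to assay temperature. Each cuvette gets the same amounts of lipid and labeled protein.

I will make both sets of vesicles by our standard extrusion protocol tomorrow and compare their calcium-induced fluorescence changes.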